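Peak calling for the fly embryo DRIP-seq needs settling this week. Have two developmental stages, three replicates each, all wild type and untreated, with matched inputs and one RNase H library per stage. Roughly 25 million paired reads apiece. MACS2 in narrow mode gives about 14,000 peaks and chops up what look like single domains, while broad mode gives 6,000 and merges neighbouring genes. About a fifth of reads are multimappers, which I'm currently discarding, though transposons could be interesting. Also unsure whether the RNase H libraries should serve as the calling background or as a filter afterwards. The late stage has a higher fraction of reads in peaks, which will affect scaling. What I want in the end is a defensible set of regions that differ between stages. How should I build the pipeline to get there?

I'd call broad peaks against input, filter with RNase H, and test replicate counts over one consensus set in DESeq2. A single RNase H library per stage is better suited to checking specificity than to modelling background.

- Align to dm6, remove duplicates and blacklisted regions, and keep proper pairs with MAPQ of at least 20.
- Run MACS2 per replicate with -f BAMPE -g dm --broad. Tighten --broad-cutoff from 0.1 to 0.05 or 0.01 to reduce merging. If neighbours still fuse, join narrow peaks within about 500 bp instead. Settle this on 20 or so loci before testing.
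- Keep regions found in at least two of three replicates in either stage, so stage-specific sites survive.
- Require roughly twofold RNase H depletion in a stage where the region was called. Scale on spike-ins or background, since depth scaling inflates the residual signal.
- Count fragments in the six DRIP libraries, check replicate clustering by PCA, and test at 5% FDR, reporting shrunken fold changes. Compare the inputs too, because replication and underreplication can change copy number between stages.

Scaling is the choice most likely to change your answer. The higher late fraction of reads in peaks could mean more hybrids or a cleaner IP, and without spike-ins you can't reliably separate them. Use size factors from peak counts for the main analysis and describe the changes as relative. Then repeat with factors from 10 kb background bins, and treat regions significant in the same direction under both as your high-confidence set. If domains seem to change only in part, csaw windows are the better test.

Analyse transposons separately by realigning with multimappers retained and counting per family, for example with TEcount, against input and RNase H.

Finally, validate six to ten regions by DRIP-qPCR, adding a hybrid spike-in if you want to claim a global shift. When comparing with transcription, use nascent RNA or Pol II data, since maternal RNA confounds early embryo RNA-seq.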